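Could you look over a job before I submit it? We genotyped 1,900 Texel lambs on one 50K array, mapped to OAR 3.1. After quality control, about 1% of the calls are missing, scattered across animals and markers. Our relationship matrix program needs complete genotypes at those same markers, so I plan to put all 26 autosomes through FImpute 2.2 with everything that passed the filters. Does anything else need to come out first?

You are filling scattered gaps at markers already typed in nearly every lamb, with no sequence variants to infer. FImpute can abort a chromosome when imputing up to sequence, where a few megabases hold unusually many variants and too few array markers to distinguish the haplotypes. That is the reason for removing 70–74 Mb of chromosome 10 in sequence work on your assembly. Your input and output markers are identical, so that mismatch cannot arise. Keep every marker that passed quality control, run the autosomes whole, and build your matrix.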